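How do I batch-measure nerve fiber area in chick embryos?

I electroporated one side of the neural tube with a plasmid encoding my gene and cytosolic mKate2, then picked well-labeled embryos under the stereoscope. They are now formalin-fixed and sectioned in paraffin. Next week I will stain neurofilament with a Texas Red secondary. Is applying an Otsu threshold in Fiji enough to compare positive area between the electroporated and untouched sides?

Change the dye before automating anything. The mKate2 you saw under the stereoscope may still be shining in those sections. It can withstand formalin, paraffin embedding and wax removal, and it needs no antibody to be seen. Despite its far-red label, its peaks lie near 588 nm for excitation and 633 nm for emission, well within reach of Texas Red filters.

Otsu sorts pixels only by brightness, so it would count neurofilament together with any sufficiently bright reporter outside the fibers. That addition falls on the electroporated side, making your gene appear to promote fiber growth. With many expressing cells, the inflation could be severalfold.

Here is a safer workflow.

1. Remove the wax from one electroporated section, rehydrate it and coverslip it with DAPI only. Record each candidate channel.
2. Prepare an embryo electroporated without mKate2 in the same way, and view it at identical exposure and contrast. This accounts for autofluorescence from electroporation damage. Filled red cell bodies found only on the reporter-bearing side indicate mKate2.
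3. Move neurofilament to Alexa Fluor 647 with excitation around 640 nm, or to Alexa Fluor 488 if green autofluorescence allows.
4. Verify that the antibody gives specific fiber staining in the reporter-free embryo.
5. Derive a fixed threshold from these controls, and run your macro on the slide from step 1. Both sides should return almost zero in the measurement channel. Otherwise, investigate bleed-through or background.
6. Outline matching regions on each side, divide positive area by region area, and compare the sides within each embryo.

I cannot promise survival in chick, because the supporting observations are qualitative and from mouse airway epithelium. Low expression, extended fixation or heat retrieval might dim it. Regard the channel as taken until your controls say otherwise. If the signal does remain, it also shows you which cells express the plasmid.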